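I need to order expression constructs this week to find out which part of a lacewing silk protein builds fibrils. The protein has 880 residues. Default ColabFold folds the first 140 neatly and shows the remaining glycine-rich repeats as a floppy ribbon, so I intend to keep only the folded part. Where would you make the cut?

Hold the order, because you could be removing the part that builds fibrils. ColabFold's MMseqs2 search can leave repeats nearly unaligned, which tends to produce that ribbon. Count non-gap sequences at each residue. If the repeats are shallow, search the unmasked sequence with Jackhmmer against UniRef90, small BFD and MGnify, confirm that they gain depth, and predict again from the merged hits. If a fold recurs, place your boundaries around it. That fold could still be spurious, so include a repeat-containing construct either way and test assembly by electron microscopy.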